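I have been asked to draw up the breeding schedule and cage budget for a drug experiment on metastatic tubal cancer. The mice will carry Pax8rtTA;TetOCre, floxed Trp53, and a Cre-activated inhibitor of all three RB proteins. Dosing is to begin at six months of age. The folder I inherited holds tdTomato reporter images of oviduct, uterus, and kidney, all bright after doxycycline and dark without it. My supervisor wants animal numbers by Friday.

Any number I give depends on how many mice reach six months, and these images cannot tell me that. They cover organs where Pax8 is expressed. I also need to ask where losing RB function would hurt.

The thymus worries me most. This driver recombines in thymic epithelium without doxycycline, even when the oviduct stays dark. There, RB family inactivation frees E2F, raises Foxn1, and drives growth that can fatally restrict breathing within roughly two months. I could be budgeting for animals that never reach their first dose.

So the schedule has to start with these jobs.

1. I will add thymus and ovary to the oviduct as priority tissues, keeping uterus and kidney as secondary checks.
2. I will take twelve age-matched reporter mice, give six 2 mg/mL doxycycline in their water for two weeks, and never expose the others.
3. I will harvest identical tissues from all twelve. I especially need untreated thymi to tell leak from induced activity.
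4. I will stain thymic sections for keratin and calculate the fraction of keratin-positive cells that are red. Thymocytes would swamp a whole-organ reading.
5. I will assess each organ on its own, expecting an inducible oviduct, a negative ovarian surface, and thymic label in both groups.

Published evidence for the leak is thin, so our colony needs its own measurement. If I find label, normal thymus size in reporters will not reassure me, since their RB proteins work. I will pilot the full genotype on and off doxycycline, watch breathing, and compare thymus weight and histology with Cre-negative littermates through the planned endpoint.

If overgrowth appears, less doxycycline will not help, and stopping early would sacrifice the metastasis question. On Friday I will submit the pilot budget and two fallbacks: validating an Ovgp1-based driver, or grafting oviduct organoids recombined in culture into the ovarian fat pad.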